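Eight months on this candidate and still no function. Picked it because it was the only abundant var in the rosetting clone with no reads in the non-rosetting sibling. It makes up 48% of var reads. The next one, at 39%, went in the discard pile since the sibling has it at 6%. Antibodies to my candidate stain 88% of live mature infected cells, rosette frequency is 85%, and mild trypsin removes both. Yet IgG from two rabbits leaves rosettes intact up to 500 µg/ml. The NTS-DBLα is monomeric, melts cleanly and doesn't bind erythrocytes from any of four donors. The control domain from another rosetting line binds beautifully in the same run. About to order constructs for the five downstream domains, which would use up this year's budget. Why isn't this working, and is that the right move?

I'd hold the order. My best bet is that the discarded 39% var mediates rosetting. Your filter demanded absence from the sibling, but 6% of reads could be a small subpopulation with few noticeable rosettes. Any abundant, enriched var deserves a functional test. Meanwhile, a well-behaved domain that doesn't bind and surface-reactive IgG that doesn't disrupt together count strongly against your candidate. Trypsin can't distinguish them, since it would probably strip either PfEMP1.

With 88% staining and 85% rosetting, at least 73% of cells do both, so two separate populations won't explain this if the antibody is specific. That leaves these possibilities, likeliest first:

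- The cells display both PfEMP1s, and yours is a passenger. Selecting for rosettes would enrich both, so yours could be unique to this clone and match the rosette frequency without binding anything. This fits the similar read shares, but one variant per cell is the norm and dual display may be a quirk of culture, so it needs checking.
- Your antibodies cross-react with the other variant, making a mixed culture look uniform.
- Your candidate binds through a downstream domain or serum proteins. This is possible, but the best characterised rosetting variants bind through NTS-DBLα.

I'd do the cheap work in this order:

- Check that unique reads span both genes, including the splice junction, and see whether the second has a rosetting-type head structure, such as DBLα1.5, 1.6 or 1.8 with CIDRβ, γ or δ. Test it regardless, since some other types also rosette.
- Order the second gene's NTS-DBLα, with boundaries matched to your positive control, and its CIDR as a comparator and second immunogen. Test both on the same four donors, starting at 100 µg/ml for an hour on ice, and see whether the NTS-DBLα absorbs out your antibodies' surface staining.
- Meanwhile, enrich the sibling for rosettes over three or four rounds using Percoll or gelatin, then run ring-stage qPCR for both genes. Rosettes appearing as the second var rises, with your candidate still silent, would be strong evidence.

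If the new domain binds, raise antibodies and test disruption at 0.1 to 100 µg/ml for an hour at 37°C alongside irrelevant IgG, going up to 500 if needed. Stain both clones, and co-stain live cells with cross-adsorbed antibodies to settle dual expression. Call it the adhesin when staining, binding and disruption agree.

If it doesn't bind, check its folding, then reclone and see which transcript tracks rosetting. Only clones that separate the two vars will be informative. I'd buy downstream domains for whichever one tracks, or a few from each if they stay together. Before spending more on your original candidate, test whether your IgG prevents mechanically dispersed rosettes from reforming. Your existing antibodies will be useful for sorting either way.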